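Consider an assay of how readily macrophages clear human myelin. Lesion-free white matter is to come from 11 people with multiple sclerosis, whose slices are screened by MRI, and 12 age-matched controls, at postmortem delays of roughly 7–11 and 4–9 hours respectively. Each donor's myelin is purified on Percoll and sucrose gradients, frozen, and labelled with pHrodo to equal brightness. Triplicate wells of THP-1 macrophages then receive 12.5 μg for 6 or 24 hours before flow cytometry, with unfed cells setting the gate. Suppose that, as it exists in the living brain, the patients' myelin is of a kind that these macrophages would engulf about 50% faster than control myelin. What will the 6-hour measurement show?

Your patient tissue waits roughly two to three hours longer after death, so I would first ask whether decay could change its uptake. Myelin is comparatively stable, though, and its major lipids and proteins largely survive delays like these. The ranges also overlap. Those few extra hours would have to shift uptake by tens of percent to rival your effect, which is unlikely. Plotting uptake against delay within each group is a sufficient check.

Purification and freezing also fragment the sheath and remove loosely attached material. However, both groups are treated alike, and differences in lipid composition or covalent protein modification should carry through. With brightness matched, fluorescence should track the amount engulfed.

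Saturation could narrow the gap if cells fill up or exhaust the myelin, but that is more of a concern at 24 hours than at 6.

I would expect the 6-hour measurement to show greater uptake of patient myelin, at roughly 1.5 times the control signal or a little less. Use background-subtracted mean fluorescence across all live cells to size the effect, because the percentage of positive cells has a ceiling and will generally show a smaller ratio.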